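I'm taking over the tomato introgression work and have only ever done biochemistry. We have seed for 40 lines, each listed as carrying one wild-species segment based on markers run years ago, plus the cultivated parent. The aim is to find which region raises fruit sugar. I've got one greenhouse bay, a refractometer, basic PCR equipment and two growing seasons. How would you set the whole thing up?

I'd screen all 40 lines in season one and retest the best in season two. First, recheck each seedling batch with markers near both segment ends, since old stocks can be mislabelled or segregating.

- Grow four plants per line if space allows, in randomised blocks, with several parent plants per block. Keep watering, feeding and pruning uniform.
- Measure Brix on five equally ripe fruits from matching trusses, treating each plant as one replicate. Record yield and fruit weight, because small crops often have higher Brix.
- Save selfed seed, and cross promising lines to the parent.
- Retest the best five and their hybrids with ten plants each, confirming sugars enzymatically.

Overlapping segments can narrow the region, but fine mapping will need a further generation.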